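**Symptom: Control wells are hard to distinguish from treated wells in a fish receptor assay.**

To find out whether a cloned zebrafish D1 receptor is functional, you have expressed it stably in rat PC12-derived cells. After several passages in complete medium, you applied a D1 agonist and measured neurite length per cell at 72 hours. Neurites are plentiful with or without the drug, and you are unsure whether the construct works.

**Explanation.** Such images can arise when the host supplies the ligand. PC12-derived cells release stored dopamine, which apparently activates introduced D1 receptors throughout culture, regardless of selection. A working receptor can therefore seem unresponsive to added drug.

**First test.** The evidence comes from one D1 line and may not extend to the fish receptor. Check that your cells have more neurites than parental cells and that 10 µM SCH-23390 reduces the excess. Confirm that haloperidol does so too.

**Correction.** Rederive the line with 10 µM haloperidol present from gene delivery through assay plating. On the following day, remove it with thorough washes. Do not return the cells to plain medium, where spontaneous growth would recommence. Deplete their dopamine with 10 µM reserpine, present continuously in treated and control wells. Add agonist or vehicle, wait 48–72 hours, and report treated minus control length per cell.

**If trouble persists.** A baseline that yields to antagonist but resists reserpine suggests residual dopamine or constitutive signaling. If 10 µM SKF81297 cannot restore outgrowth, examine cell health and haloperidol carryover before rejecting the construct.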